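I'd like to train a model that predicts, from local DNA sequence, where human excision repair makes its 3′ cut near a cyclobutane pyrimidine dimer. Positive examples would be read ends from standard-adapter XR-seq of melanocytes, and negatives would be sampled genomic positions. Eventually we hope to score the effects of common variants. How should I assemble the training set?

Ordinarily every trimmed end becomes a positive, but that could teach your model the adapter. In these libraries, its first three bases are heavily overrepresented in the genome directly after short reads, likely from mispriming and trimming.

Before labeling, fetch the three reference bases past each 3′ end in the read's orientation. Reject all reads, long or short, where they match the 3′ adapter's beginning, and screen the negatives identically. Some contamination survives, so distrust learned features resembling the adapter. Train on the two screened sets.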